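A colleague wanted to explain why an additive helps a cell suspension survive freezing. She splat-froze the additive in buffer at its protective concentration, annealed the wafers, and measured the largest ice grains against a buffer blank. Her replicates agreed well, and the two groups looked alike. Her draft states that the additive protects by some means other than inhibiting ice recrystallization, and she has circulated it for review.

The protection was seen in a cell suspension, but none of the wafers contained cells. Cells can change how an additive behaves, so a compound that does nothing in buffer may still restrain ice growth in the mixture actually frozen. For now, the draft can say only that the additive alone showed no detectable inhibition and that activity with cells is untested.

She should repeat her two groups alongside washed cells in buffer and washed cells with additive, both at her freezing density, with at least three independent replicates. The cells-only group matters because it accounts for any simple obstruction of ice by cells.

Taking G as the mean size of the ten largest grains per field, she should compare G(additive + cells)/G(cells) with G(additive)/G(buffer). A first ratio clearly below both one and the second indicates cell-dependent inhibition, which may contribute to survival without being its proven cause. This behavior has little evidence behind it and may not occur in her system. If the combination is also inactive, her original conclusion becomes much stronger.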